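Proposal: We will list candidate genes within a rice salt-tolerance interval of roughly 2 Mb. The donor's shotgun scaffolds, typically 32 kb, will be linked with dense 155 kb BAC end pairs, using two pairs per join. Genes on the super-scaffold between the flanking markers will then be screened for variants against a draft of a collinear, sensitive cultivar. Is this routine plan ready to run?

Review: The plan assumes that a chain of long links collects all the short pieces along its path. When each link passes over several pieces, that fails. Those passed over form parallel chains, and each chain shows gaps where the others belong.

These BACs will connect approximately every fifth scaffold. A super-scaffold could therefore carry both flanking markers, with every join correct, and still omit much of the interval. The tolerance gene could sit on another chain and never reach your list. Neither dense ends nor the two-pair rule protects against that.

Please add an intermediate linking step before running this. The sensitive cultivar's draft will serve even if fragmented, so no sequencing is needed. Align it to the donor, chain the hits into unique anchors, and join donor scaffolds that follow one another on a single scaffold of the draft, still requiring two pieces of evidence. Transfer order, orientation and approximate gap lengths only, since copied bases would erase the variants you are seeking. Confirm marker order across the interval, because a borrowed layout can conceal a rearrangement. Apply the BAC pairs to these enlarged scaffolds, and then compile the gene list.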